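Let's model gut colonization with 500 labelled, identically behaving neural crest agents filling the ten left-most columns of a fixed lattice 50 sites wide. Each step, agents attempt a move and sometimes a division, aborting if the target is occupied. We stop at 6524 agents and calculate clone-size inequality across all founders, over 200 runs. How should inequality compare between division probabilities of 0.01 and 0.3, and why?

Both conditions add 6024 agents, giving a mean clone size of about 13 and filling the equivalent of 130 columns. Inequality therefore depends on how a fixed number of births is shared. The limiting resource is empty space, which runs out behind the advancing front.

Assuming one nearest-neighbour move attempt per step, the diffusion coefficient D is about 0.25 sites squared per step. The depth of the growing front scales as the square root of D divided by the division probability, giving roughly five columns at 0.01 and one at 0.3. Loosening the original ten-column block takes on the order of 200 steps. At 0.01, an agent attempts division about every 100 steps, so vacancies penetrate and many founders reproduce. At 0.3, attempts come about every three steps, so daughters fill vacancies before they reach the rear. The thin front also holds fewer competing lineages, and chance quickly leaves most of those behind.

Pooling front and rear founders could be suspected of manufacturing the dominance. Starting position certainly matters, but both conditions have the same geometry, and how strongly it restricts rear founders is itself a consequence of division rate. That is part of the requested inequality across all founders. Nor is position the whole explanation, since even the 50 equivalent founders in the leading column will diverge as some lineages retain the front and others are enclosed.

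Inequality should be higher at 0.3, with a larger Gini coefficient, a few very large clones and most founders remaining single cells or tiny clones. At 0.01, clones will still be unequal, but more movement between divisions spreads the births across more founders. Dominance arises from crowding, position and chance, without any intrinsic difference between agents.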